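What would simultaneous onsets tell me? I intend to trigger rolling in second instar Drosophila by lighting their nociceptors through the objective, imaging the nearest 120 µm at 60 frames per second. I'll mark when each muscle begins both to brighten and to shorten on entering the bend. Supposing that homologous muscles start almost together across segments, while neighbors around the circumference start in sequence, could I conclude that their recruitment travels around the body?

Many will warn that moving tissue can brighten artifactually, but your shortening criterion covers that.

A subtler issue is that you excite the animal from the one side you observe. This can skew which stage of a movement gets recorded, and it misleads when a conclusion reaches into the stage that was missed. Larvae roll toward nociceptive input, so around eight in ten of your rolls will display contraction, probably owing to stronger activation of the facing nociceptors. Claims about relaxation would have little to stand on.

Your claim, though, concerns onsets as muscles enter the bend, and contracting views are exactly where those are measured. So yes, that result would support circumferential recruitment of the muscles you scored. Keep your trigger, which suits recruitment timing, and express each onset as a fraction of the rotation.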